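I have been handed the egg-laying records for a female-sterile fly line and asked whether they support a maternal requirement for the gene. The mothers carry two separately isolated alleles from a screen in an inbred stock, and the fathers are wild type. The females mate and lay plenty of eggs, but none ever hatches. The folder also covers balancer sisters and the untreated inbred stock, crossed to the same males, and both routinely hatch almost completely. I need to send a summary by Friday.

A hatch count pools every cause of failure, so I should ask whether anything besides the mutation is killing eggs. That would be a concern if the inbred stock were subfertile and the mutant's loss only partial. I would then need timed, stained embryos, compared with and without those stalled at the background's stage.

But this untreated stock hatches almost completely, just like the sisters. The background is healthy, and it cannot account for mothers that produce no larvae at all. The plain comparison will do.

I will check that each genotype has 300 to 400 eggs scored after 48 hours at 25°C, then tabulate one minus the fraction unhatched. I will give exact binomial intervals, since the usual normal approximation fails at zero. The separately isolated alleles make a stray induced mutation unlikely, and the wild-type fathers give each embryo the chance of a working copy.

My summary will say that the gene is required maternally for eggs to hatch. Finding out where development stops can be a separate project.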